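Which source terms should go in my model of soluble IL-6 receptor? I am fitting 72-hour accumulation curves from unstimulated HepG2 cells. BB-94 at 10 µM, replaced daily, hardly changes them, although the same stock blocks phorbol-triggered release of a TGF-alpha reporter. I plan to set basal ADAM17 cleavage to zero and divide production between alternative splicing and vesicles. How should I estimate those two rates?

You cannot set that term to zero yet. BB-94 can miss much of the ADAM17-dependent shedding that occurs over days, despite daily replacement. Your reporter shows that it blocks a brief, stimulated cleavage of another substrate, which does not validate it for this one. Any missed contribution would inflate your other two rates.

Constrain the term with stable knockdown. Select cells carrying each of two independent ADAM17 shRNAs or a non-targeting hairpin, and verify protein loss when collection begins and ends. Measure receptor in the medium per cell at 72 hours, in at least three biological replicates. Then compute f = 1 − (knockdown ÷ non-targeting control). This estimates the ADAM17-dependent share, although residual enzyme can make it an underestimate and dependence need not mean direct cleavage.

For corroboration, overexpress TIMP-1, TIMP-2 and TIMP-3 in separate cultures with an empty-vector control, monitoring cell death. ADAM17 predicts suppression by TIMP-3 only.

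Omit the term only if depletion is strong and f is tightly bounded near zero. Evidence for the drug discrepancy is thin, so your own knockdown must supply the number.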